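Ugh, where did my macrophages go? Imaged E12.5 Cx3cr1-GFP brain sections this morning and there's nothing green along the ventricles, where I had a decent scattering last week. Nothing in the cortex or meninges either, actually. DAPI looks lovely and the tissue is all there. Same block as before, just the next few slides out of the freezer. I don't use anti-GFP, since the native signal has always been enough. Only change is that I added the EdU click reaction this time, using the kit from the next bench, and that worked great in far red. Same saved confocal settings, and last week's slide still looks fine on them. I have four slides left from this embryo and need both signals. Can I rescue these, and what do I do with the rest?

The copper in the click reaction almost certainly killed your GFP fluorescence. The protein should still be there, so anti-GFP will probably rescue these slides.

1. Soak the coverslips off in PBS, wash, and block for an hour in 5% serum with 0.1% Triton.
2. Incubate with polyclonal chicken or rabbit anti-GFP at about 1:500 overnight at 4°C.
3. Add an Alexa 488 secondary at 1:500 for two hours, wash and remount. The EdU signal will survive.

Try one clicked slide before touching your remaining four. If it works, do the click first and anti-GFP afterward on those. If it doesn't, photograph native GFP before clicking and align the images using DAPI, or substitute Iba1. For future embryos, Click-iT Plus kits are designed to preserve GFP.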